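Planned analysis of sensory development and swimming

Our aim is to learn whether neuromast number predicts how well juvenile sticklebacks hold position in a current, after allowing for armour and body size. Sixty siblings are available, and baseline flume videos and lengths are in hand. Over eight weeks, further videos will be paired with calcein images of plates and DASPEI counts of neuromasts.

Only counts from a first DASPEI exposure will enter the model, because later exposures may miss organs and distort their relationship with swimming.

Twelve fish will provide plate histories through weekly calcein alone. Each week, six others will swim, receive calcein, receive DASPEI the next day, and leave the study after imaging. Across those fish, we will regress performance on neuromast count, plate count and length.

Reports of unreliable restaining are anecdotal and laboratories disagree. Verify it locally by comparing extra fish stained all eight weeks with previously unstained siblings of equal stage.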